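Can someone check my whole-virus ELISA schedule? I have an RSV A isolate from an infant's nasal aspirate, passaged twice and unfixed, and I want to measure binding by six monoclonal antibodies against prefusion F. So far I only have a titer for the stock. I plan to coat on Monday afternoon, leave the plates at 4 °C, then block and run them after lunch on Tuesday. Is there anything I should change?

Yes. Coat on Tuesday, for one to two hours at a controlled 20 °C, and use the plates immediately.

Many RSV clinical isolates are less stable at 4 °C than at 20 °C. If yours is very sensitive, a day in the fridge could remove over half its prefusion signal. Total F would look normal, so you would probably blame the antibodies for binding weakly.

To set this up, do the following.

1. Dilute the virus in a neutral isotonic buffer such as PBS. Hold it briefly at 20 °C, and do not assume ice is safe.
2. Run a pilot at 4 °C and 20 °C, sampling at baseline, 12 hours, 24 hours and your intended duration. Count any cold purification as exposure. Loss can start late, so passing at 12 hours does not validate a longer hold.
3. For each condition, probe at least three wells with prefusion-specific AM22 and three with palivizumab, which binds both conformations. Subtract background to get P and T, respectively.
4. Calculate P/(P + T) and divide by its baseline value. This gives relative retention, not the true fraction of prefusion molecules.
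5. Pick the condition with the best retention and adequate T, and put both antibodies on every assay plate.

Prefusion F also declines at 20 °C. If you must coat overnight, seal the plates, keep them at 20 °C for the shortest practical time, and do not refrigerate after blocking. If neither overnight condition stays near baseline, stick with same-day coating. Should you need infectivity, titrate it separately, because noninfectious virus can still bind AM22.

Some isolates tolerate cold, and the fridge is fine if your pilot says so. The conformational evidence is limited to one isolate in suspension, and the buffer and coating times are untested starting points, so run the pilot on your actual plates.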